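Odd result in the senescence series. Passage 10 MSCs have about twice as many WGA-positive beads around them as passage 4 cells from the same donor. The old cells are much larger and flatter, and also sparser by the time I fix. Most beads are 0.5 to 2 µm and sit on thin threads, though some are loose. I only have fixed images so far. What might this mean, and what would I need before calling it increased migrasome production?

The doubling could simply reflect bigger, sparser cells, which have more edge to leave fibres from and more clear glass to show them. The beads on threads are plausible migrasomes, but could also be fixation-induced pearling. Score loose ones separately, as they may be detached migrasomes, debris or other vesicles.

Start by normalising your existing counts to cell perimeter and fibre length, comparing similarly isolated cells. Then replate both passages for the same time at matched sparse density, and film for about 12 hours with dilute WGA. Counting new beads per cell per hour, alongside migration speed, separates faster production from longer persistence. Watch the whole perimeter, because MSCs also form migrasomes when their edges retract, so even old cells that barely move could be making them.

I would call it increased production once that rate is higher in at least three donors, the beads carry TSPAN4 or integrin α5, and senescence is confirmed with SA-β-gal and reduced EdU incorporation.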